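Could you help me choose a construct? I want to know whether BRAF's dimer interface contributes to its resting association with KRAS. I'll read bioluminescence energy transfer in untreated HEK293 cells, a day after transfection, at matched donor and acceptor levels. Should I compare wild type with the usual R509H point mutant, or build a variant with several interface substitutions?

Most people would first fret about expression ratios distorting the signal, but you are matching those.

Your design does resemble a troublesome one. A mutation intended to break one contact can disturb another, inflating the apparent importance of the first. With R509H, the known casualty is type I inhibitor binding, which weakens about four- to sevenfold. When such a drug drives the signal, a lost response could reflect an emptier pocket, and each compound's binding has to be measured.

That confusion requires an inhibitor whose occupancy can differ between the proteins. Your cells are untreated, so there is none. Take R509H, since extra substitutions would give you more ways to disturb the kinase. Run it against wild type as planned, and read a reproducible decrease as evidence that the interface contributes to resting association.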